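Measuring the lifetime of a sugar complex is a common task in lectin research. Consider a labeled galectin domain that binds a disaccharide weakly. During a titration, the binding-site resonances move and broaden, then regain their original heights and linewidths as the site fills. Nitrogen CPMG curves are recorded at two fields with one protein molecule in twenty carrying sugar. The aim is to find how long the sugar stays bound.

First ask whether the two states can share an R2. They cannot when interconverting bound conformations keep peaks weak near saturation, because a shared value then biases the bound fraction downward and Kd upward. These resonances recover completely, so the broadening midway through the titration reflects ordinary binding and release.

The standard treatment therefore applies. Fit both fields to two states with equal R2, floating the exchange rate kex, the bound fraction pB and each residue's |Δω|. The lifetime of the complex is 1/koff, where koff = (1 − pB)kex.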